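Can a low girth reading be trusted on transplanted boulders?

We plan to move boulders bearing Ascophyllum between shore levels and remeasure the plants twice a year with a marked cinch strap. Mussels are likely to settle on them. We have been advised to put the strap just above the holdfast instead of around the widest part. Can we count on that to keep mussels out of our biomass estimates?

Not entirely. It gives you a girth with little disturbance to the plant, but how much mussel error it removes has not been established. It also predicts harvested mass less tightly than length × maximum circumference², with roughly twice the log-scale scatter. It is worth recording because field experience suggests that mussels swell the widest girth and that heavily fouled shoots snap when separated.

At every visit from the first, measure plants over 10 cm for length and for circumference around all shoots 2–3 cm above the holdfast, at the same strap tension. Calibrate log mass against log(length × basal circumference) using spare plants, cleaned before weighing.

To see how far you can rely on it, find about 20 heavily fouled plants outside the experiment. Take length and both girths twice, noting breakage, then harvest, clean, remeasure and weigh them. A girth qualifies if it breaks nothing and matches between repeats and after cleaning. Use the widest if it qualifies, and the base if only that does. If both are inflated, estimate the bias by comparing predicted with actual weights.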